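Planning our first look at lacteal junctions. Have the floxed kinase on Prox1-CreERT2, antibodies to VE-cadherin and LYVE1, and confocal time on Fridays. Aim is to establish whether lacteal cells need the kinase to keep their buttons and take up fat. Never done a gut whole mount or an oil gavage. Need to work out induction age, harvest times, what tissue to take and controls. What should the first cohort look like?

Plan to examine mesenteric collectors alongside the lacteals. Prox1-CreERT2 deletes in both, and badly damaged collectors may disrupt the lacteals draining into them, so this cohort alone cannot prove that lacteal cells themselves need the kinase.

I would induce at six to eight weeks, when buttons are established, so that you test maintenance. Use about six Cre-positive floxed mice and six Cre-negative floxed littermates per harvest, balanced for sex. Give everyone tamoxifen at 75 mg/kg daily for five days, and harvest a few days and two weeks after the last dose, to see which segment changes first. Add a six-week group for slower changes, and Cre-only controls when available. Neonatal induction is better for asking about button formation.

On harvest day, fast for four hours, gavage olive oil at 10 microlitres per gram, and collect at two hours, with plasma triglycerides before and after. Photograph the mesenteric chyle, noting leaks, and fix the mesentery to stain collector junctions and valves. Take jejunum at a fixed distance from the pylorus for whole mounts, frozen Oil Red O sections and confirmation of deletion in lymphatics.

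Flush with cold PBS, open lengthwise, pin villi upwards on silicone, and fix in 4% paraformaldehyde for about two hours in the cold. Block with serum and 0.3% Triton, allow two nights in primaries and one in secondaries, and mount strips one or two villi thick. A Monday harvest suits Friday imaging. Score button, zipper and disorganised junctions and lacteal length blind, in about ten lacteals per mouse, treating each mouse as one replicate. If lacteals are abnormal, follow up with sparse, reporter-marked deletion that leaves collectors healthy.

Practise first on two or three spare mice, with someone experienced supervising the gavage, and shorten fixation if VE-cadherin is weak.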